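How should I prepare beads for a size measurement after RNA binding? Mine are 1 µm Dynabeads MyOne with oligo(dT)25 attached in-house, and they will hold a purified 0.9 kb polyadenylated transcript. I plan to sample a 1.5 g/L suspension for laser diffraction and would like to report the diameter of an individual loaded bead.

Most people would reach for deionized water and a fast stirrer, but within minutes that gives clumps several micrometres wide. Surprisingly, these beads stay single in stirred, salty lysis/binding buffer. Make it with 15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS per litre, at pH 7.5. Probe-sonicate after storage and before each measurement, applying 52.3 kW/m³ to 0.4 L for 1 minute. Sonication could damage the transcript, so do it before binding if you need intact RNA. Then dilute and measure in that same buffer.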